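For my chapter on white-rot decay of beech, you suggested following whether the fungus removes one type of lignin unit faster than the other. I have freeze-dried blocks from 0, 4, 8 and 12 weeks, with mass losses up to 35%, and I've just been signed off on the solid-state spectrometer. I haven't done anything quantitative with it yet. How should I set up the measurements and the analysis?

I'd use 13C CP/MAS with interrupted decoupling to follow syringyl (S) and guaiacyl (G) units, treating the ratio as a relative index. Mill at least three blocks per time point separately, after removing surface mycelium. Extract with ethanol and water, dry, and equilibrate at one humidity.

On a 400 MHz instrument, start with a 4 mm rotor, 12 to 14 kHz spinning, 2 ms ramped contact, a 3 s recycle delay and 10,000 to 20,000 scans. Collect spectra with and without about 40 to 50 µs dephasing, which suppresses rigid protonated carbons. Reference to the glycine carbonyl at 176.0 ppm, and repack one control three times to establish your scatter.

Fit S at 153 ppm and G at 148.5 and 146.5 ppm, letting only amplitudes vary between samples, and divide the S area by the summed G areas. Subtracting a softwood spectrum instead can underestimate S/G and compress changes, probably because softwood's own 153 ppm shoulder removes real S signal. Fitting may not do better everywhere, and phenolic S overlaps G, so ether cleavage can mimic S loss. For both reasons, check at least weeks 0 and 12 by pyrolysis GC-MS or gel-state HSQC. For more quantitative areas, use multiCP, checked against one fully relaxed direct-polarisation spectrum.

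Finally, measure Klason plus acid-soluble lignin, and multiply by the remaining dry mass and each unit's approximate mass fraction. Plotting S and G remaining per original block shows which disappears faster.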